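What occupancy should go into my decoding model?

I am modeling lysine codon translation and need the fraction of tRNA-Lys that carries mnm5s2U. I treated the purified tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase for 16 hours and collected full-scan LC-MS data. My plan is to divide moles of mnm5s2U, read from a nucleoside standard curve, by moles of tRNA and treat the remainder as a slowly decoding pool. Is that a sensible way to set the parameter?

First search the whole chromatogram at m/z 458.1 ± 0.2 in positive mode. Those enzymes can release some mnm5s2U as an unidentified product 154 Da heavier, even when little dinucleotide survives and spikes recover well. Missing it would inflate your slow pool.

Verify it by isotopes, modified-base fragments and an enzyme-only blank. Your numerator is then the sum of area/response factor for this product, the nucleoside (304.096) and the dinucleotide (610.121), each calibrated separately. Evidence on its abundance is thin, so if you find substantial forms you cannot calibrate, model your occupancy as a minimum.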